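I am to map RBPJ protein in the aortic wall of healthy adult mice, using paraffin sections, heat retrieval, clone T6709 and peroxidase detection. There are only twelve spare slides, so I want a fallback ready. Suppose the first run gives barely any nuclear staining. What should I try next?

My whole map would hang on one binding site. If that site is available in only some forms of a molecule, the rest go uncounted. Sugar analysts meet this when an enzyme used to detect terminal galactose fails to cut it from another galactose, so chains that carry it score negative.

Here the undetected form could be RBPJ in cells with little Notch signalling, and I would wrongly map them as lacking protein. In heart, T6709 appears to mark Notch activation, and resting tissue can stay blank even at 1:50. Reports conflict, and I can only suspect the same of aorta.

I'll therefore change antibody before spending slides on amplification. I'll try the total-RBPJ rabbit monoclonal D10A4 at 1:300, overnight at 4°C, beside T6709 on adjacent sections, with injured heart as a positive control. If T6709 stains that heart but only D10A4 stains the aortic nuclei, I'll map with D10A4.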